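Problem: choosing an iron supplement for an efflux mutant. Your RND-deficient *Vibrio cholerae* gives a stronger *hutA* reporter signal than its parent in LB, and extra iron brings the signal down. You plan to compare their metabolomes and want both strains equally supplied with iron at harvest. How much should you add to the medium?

Check that a supplement is needed before choosing a dose. In this mutant in LB, the envelope stress regulator CpxR drives *hutA* up while other Fur targets stay level. Iron turns Cpx off, presumably by repressing production of the vibriobactin that the mutant retains. Deleting *vibF* also turns it off. Titrating iron until the signals match could therefore erase a stress response that belongs in your metabolome comparison.

1. Assay *irgA*, *tonB1*, *vibF* and *hutA* in mid-logarithmic LB cultures, and divide each mutant value by the parental value.
2. Include a *cpxP* reporter to follow Cpx activity.
3. Repeat in *cpxR* deletions of both strains.
4. Confirm that the Fur reporters respond to about 130 µM dipyridyl for an hour, even without CpxR, and that equimolar iron prevents this.

If the increase is confined to *hutA* and requires CpxR, you have no evidence of a shortage to correct, so keep plain LB. If several targets stay high without CpxR, titrate iron against those. Recheck whenever you change medium.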